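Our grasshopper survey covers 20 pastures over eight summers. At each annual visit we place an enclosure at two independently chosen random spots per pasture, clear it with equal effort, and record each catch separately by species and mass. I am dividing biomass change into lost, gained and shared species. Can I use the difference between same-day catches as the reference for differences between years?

You can. Same-day catches show how much apparent turnover arises with no time for the community to change, so long-term decline cannot enter that reference.

Difficulty arises when there is just one catch per site and year. People then have to divide its individuals artificially, because shuffling across years would put real decline into the baseline. Your two independent placements already provide field replicates. They also capture patchiness within a pasture, which artificial halves would miss.

Partition the first catch against the second and the reverse, and enter these as lag zero. Compare single catches between years too, since combining the pair would detect more species than your reference does. Regress each component on lag, with random effects for pasture, starting year and comparison year. Use several starting years, and refit across random subsets in which each pasture-year appears only once.

Look for components that move away from their same-day values as the interval lengthens. Read "lost" as no longer caught, since a few individuals may remain in the pasture.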